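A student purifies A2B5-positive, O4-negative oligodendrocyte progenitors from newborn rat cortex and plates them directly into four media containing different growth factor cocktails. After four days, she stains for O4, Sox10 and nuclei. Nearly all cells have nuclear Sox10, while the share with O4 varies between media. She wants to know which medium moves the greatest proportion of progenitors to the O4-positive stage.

A marker reports a cell's stage reliably only if the treatment cannot switch it on independently of that stage.

Question 1. When does O4 give a misleading ranking?

It misleads when Sox10 is forced into adipose stromal cells, where it induces O4 and proliferation without full conversion. Those cultures are ranked by myelin-associated glycoprotein (MAG) plus a small, branched shape, after at least three to four weeks. MAG appears early there, whereas MBP, MOG, CNPase and O1 are present before treatment.

Question 2. Does the Sox10 staining raise that concern here?

No, it does not. These cells came from cortex, already belong to the oligodendrocyte lineage and received no transgene. Their Sox10 is their own, and gaining O4 is a normal developmental step that can occur within days.

Question 3. How should she compare the media?

She should calculate 100 × O4-positive cells / intact nuclei on day four and compare replicate preparations, reporting total cell numbers alongside. Her planned readout answers her question, with no need for MAG or a longer culture.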